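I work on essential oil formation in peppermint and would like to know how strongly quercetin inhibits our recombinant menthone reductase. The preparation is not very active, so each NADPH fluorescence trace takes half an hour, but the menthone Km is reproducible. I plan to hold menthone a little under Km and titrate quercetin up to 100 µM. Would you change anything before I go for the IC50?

Yes, I would measure the alcohol formed, using GC-MS. Quercetin absorbs where NADPH is excited, and it will be dimming the signal while shrinking a rate that is already tiny. Wells without enzyme may then lose fluorescence faster than wells with it, producing negative activities. Your Km runs never faced those conditions. An NADPH curve at each quercetin level only rescales the faulty difference, whereas the product has essentially no background.

First identify what your enzyme makes, since menthone can give both menthol and neomenthol, and count both if present. Run the titration in sealed vials, with solvent controls and quercetin blanks lacking enzyme. Stop every vial after the same time, while formation is still linear. Add an internal standard, extract without drying down these volatile compounds, and quantify against authentic standards. Once the blanks prove free of product, fit percent of control against quercetin concentration.

I am extrapolating from a steroid enzyme, so read fluorescence on a few of the same reactions. It may serve if inhibited slopes clearly exceed their blanks and agree with the product.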